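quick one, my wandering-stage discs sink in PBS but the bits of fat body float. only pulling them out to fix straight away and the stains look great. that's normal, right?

Yes, that's completely normal. Fat body is full of lipid droplets, so it floats, while discs are denser than PBS and sink. If your stains look great, there's nothing to change.

It's handy, too, as you can let the discs settle and pipette the floating fat off the top. Just check those bits before discarding them, because a disc still attached to fat body or an air-filled trachea can ride up with them.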